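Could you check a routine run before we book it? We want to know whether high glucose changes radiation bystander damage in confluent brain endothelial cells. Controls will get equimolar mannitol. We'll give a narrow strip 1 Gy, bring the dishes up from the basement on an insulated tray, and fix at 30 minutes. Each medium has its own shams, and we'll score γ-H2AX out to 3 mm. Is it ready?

Osmolarity would be most reviewers' first objection, and your mannitol answers it.

Mine is that the cultures get jostled while the process you're measuring is under way. A response that spreads by cells prompting their neighbours to secrete is probably sustained by what accumulates right at their surface. Once that thin layer is blended with the medium above, each cell gets a weaker prompt.

Your trip from the basement would do that blending, and released ATP is one likely casualty. Transport can reduce bystander damage in these cells even millimetres beyond the strip. Both groups could end up close to their shams, hiding a real glucose effect. There isn't much evidence on the size of the loss, and I wouldn't assume it is equal in the two media.

I'd make one change before running it. Take a warming plate and fixative downstairs, have the test media on the cells beforehand, and let each dish lie undisturbed from exposure until you fix it. Carry it up afterwards. If the facility can only allow that occasionally, compare stationary and carried dishes in both media, with shams for each and fixation at 30 minutes. If it can't allow it at all, describe your values as probable underestimates of the undisturbed response.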